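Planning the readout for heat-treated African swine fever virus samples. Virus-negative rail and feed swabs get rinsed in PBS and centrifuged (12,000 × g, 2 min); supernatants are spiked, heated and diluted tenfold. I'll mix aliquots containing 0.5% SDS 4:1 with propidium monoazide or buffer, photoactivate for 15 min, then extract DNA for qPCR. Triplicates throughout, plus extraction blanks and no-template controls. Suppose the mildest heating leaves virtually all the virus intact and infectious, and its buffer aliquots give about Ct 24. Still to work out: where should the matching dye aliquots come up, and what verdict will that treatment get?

The genome starts inside an intact virion. Centrifugation precedes spiking, so it removes no virus, and the tenfold dilution weakens any swab substances that might damage particles. The decisive step is the detergent: the aliquots contain 0.5% SDS, and still 0.4% after mixing. That is about 14 mM, well above the micelle threshold in saline, and should dissolve this virus's lipid membranes and disrupt its protein shells regardless of heating.

In buffer aliquots, the exposed DNA is still extracted and amplified, so Ct 24 looks normal. In dye aliquots, it becomes photochemically modified and is lost during extraction or fails to amplify. SDS micelles could sequester some cationic dye and limit the shift, but the result would still not reflect the original integrity. Blanks and no-template controls reveal none of this.

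The dye aliquots will most likely come up several to ten or more cycles late, very roughly Ct 30 or beyond, and the mildest treatment will be wrongly judged to have inactivated the virus. Omit SDS or titrate it far lower, choosing a level at which unheated virus in swab matrix shows almost no dye shift while thoroughly heated virus shows a large one. Confirm inactivation claims by culture.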